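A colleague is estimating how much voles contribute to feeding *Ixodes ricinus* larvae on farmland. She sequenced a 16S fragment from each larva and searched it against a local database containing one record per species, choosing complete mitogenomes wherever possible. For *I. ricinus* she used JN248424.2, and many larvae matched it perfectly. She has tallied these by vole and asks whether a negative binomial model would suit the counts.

The model can wait, because these counts may describe another tick. Although JN248424.2 is labelled *I. ricinus*, its 16S region matches *I. acuminatus*, which also feeds on voles. No identity cutoff rejects a perfect match with the wrong name. She should gather several independently identified 16S references for every plausible species, sequencing vouchers to fill gaps, and build a tree from her exact amplicon region. After setting aside records that fall outside their named species, she should reassign the larvae, confirm them with morphology and COI, and recount.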